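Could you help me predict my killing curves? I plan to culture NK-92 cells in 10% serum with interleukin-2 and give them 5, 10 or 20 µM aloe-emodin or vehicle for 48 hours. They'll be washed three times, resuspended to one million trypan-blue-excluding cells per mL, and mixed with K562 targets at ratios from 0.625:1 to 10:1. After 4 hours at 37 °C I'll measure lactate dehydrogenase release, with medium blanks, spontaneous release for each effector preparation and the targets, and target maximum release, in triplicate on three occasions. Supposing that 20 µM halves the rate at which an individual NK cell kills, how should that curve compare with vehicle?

Aloe-emodin at 20 µM could slow NK-92 growth or kill some cells over 48 hours, which would lower apparent killing if you plated equal culture volumes. However, you reset each preparation to the same viable count, so a lower yield does not change the effector ratio. Enzyme leaking from damaged effectors is subtracted using that preparation's own spontaneous release at the matching cell number, and three washes leave little free drug to affect the targets. Toxicity would have to kill many dye-excluding cells within the four hours to add much distortion, so I would expect the curve to reflect the change in killing rate.

Total killing depends approximately on the number of effectors multiplied by their individual rate. Halving the rate is therefore equivalent to halving the ratio. In a simple model, the fraction lysed is 1 − exp(−kR), where R is the ratio and k is halved by treatment. As a rough illustration, vehicle values of 12, 22, 39, 63 and 86% across your five twofold ratios would become 6, 12, 22, 39 and 63%. Lysis is nearly halved at low ratios, and the proportional gap narrows as targets run out.

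The 20 µM curve should lie below vehicle, with a similar shape on a logarithmic ratio axis, shifted about twofold to the right. Treated cells at 10:1 should kill about as well as vehicle cells at 5:1.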